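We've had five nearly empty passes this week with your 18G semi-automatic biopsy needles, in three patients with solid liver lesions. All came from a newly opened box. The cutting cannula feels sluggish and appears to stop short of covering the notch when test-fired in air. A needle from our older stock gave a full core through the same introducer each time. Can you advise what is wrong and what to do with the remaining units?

Please stop using that box and quarantine any other units from the same lot. Your findings point to a device fault in which the cutting cannula fails to complete its stroke, leaving tissue in the notch unsevered. Full cores from older stock through the same introducer make technique or the lesions unlikely explanations.

The likeliest causes are a weak or binding spring mechanism, or friction between the cannula and stylet from a manufacturing defect or transit damage. Confirming which requires examination of the returned needles. Please do not lubricate, straighten or adjust them, or select units for patient use because they pass a test firing.

These steps will help:

- Compare the product code, length and throw on the old and new labels to exclude a supply mix-up.
- If convenient, cock and fire one new and one old needle according to the instructions, at the same throw, and film whether the notch closes completely. Failure outside the introducer confirms that the problem lies in the needle. Keep both out of clinical use afterward.
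- Send us the product code, lot number, expiry date, quantity remaining and details of the five passes, including any patient harm but no identifiers. Request a formal complaint reference and replacements from a different lot.
- Keep the unused units sealed in their original box. Retain any used ones in labeled, puncture-resistant biohazard packaging, and obtain return instructions before shipping.

For upcoming cases, use your older stock if it is in date and from a different lot, checking the action beforehand as the instructions allow. If that runs out, use another 18G device with confirmed introducer compatibility. A fully automatic needle suits solid liver lesions, provided there is safe room for its throw.

Please also file a local device incident report, with regulatory reporting as required. Confirm that pathology received adequate tissue for all three patients, and record the additional passes so that their teams can account for any added bleeding risk.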